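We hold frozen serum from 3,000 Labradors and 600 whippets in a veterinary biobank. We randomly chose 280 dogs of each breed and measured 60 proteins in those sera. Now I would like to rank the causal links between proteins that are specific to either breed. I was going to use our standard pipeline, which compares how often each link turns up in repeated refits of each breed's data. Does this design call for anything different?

Use the standard approach: bootstrap each breed's measured dogs at full size, and rank links by their frequency in the breed of interest minus their frequency in the other.

Unequal numbers of analyzed animals would complicate this, because subtle common links show up preferentially in the better-sampled group. You would then retain full bootstraps for that group's unique links and shrink it to match only when seeking the other group's. However, your graphs each use 280 dogs. Unassayed sera give Labradors no additional power, so one scheme serves both directions.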